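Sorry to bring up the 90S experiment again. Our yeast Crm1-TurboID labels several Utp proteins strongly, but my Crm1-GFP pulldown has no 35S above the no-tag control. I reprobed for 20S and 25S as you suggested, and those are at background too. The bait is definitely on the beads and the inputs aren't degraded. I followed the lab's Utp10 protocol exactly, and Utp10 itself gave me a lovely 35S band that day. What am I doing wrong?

Probably nothing at the bench. My best bet is the buffer: a standard Tris/acetate/magnesium/Triton mix suits stable components like Utp10 but can lose all of Crm1's pre-ribosomes. Your reprobing is the clue: Crm1 exports both pre-40S and pre-60S, so with those missing too, the blank 35S tells you nothing yet about the 90S.

I'd repeat it in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM vanadate, with protease and RNase inhibitors. It needs no added Ran, but use the whole recipe, as it's unclear which ingredients matter. Mix 250 µL of cleared extract (15 A260 units, in low-salt polysome buffer) with 500 µL of this, with NP-40 at 0.2% final. Bind for two hours at 4°C and wash four times in the phosphate buffer with 0.2% NP-40.

Split one extract between the old and new buffers, each with a no-tag control, and save some eluate to blot for Nmd3 as a known cargo. Look for 35S, 27S, 20S and 25S with Crm1, while Pwp2, as a specificity control, should give just 35S and 23S.

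If the known cargoes stay absent, try 2 to 5 µM GTP-loaded Gsp1-Q71L or human RanQ69L from lysis onwards, in 100 mM potassium acetate and 5 mM magnesium, binding for 30 to 45 minutes with three quick washes. Or crosslink the culture with 1% formaldehyde for 10 minutes, quench with glycine and reverse the crosslinks before extraction. Read that by RT-qPCR, as long RNA suffers in the process.

If 20S or 25S comes back along with 35S, you have evidence that Crm1 can bind early particles, although any added Ran can also drive binding in the lysate. If they come back without 35S, the TurboID may be reporting something else. Crm1 could bind free Utps, or simply pass close to them in the nucleolus, and biotin accumulates over encounters too brief to survive a pulldown.

To separate those, compare with a nuclear TurboID control at similar expression, and test whether labelling drops after brief leptomycin B treatment. You'll need the crm1-T539C background for that, since wild-type budding yeast is resistant. Labelling above the control that falls with the drug would be well worth pursuing.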